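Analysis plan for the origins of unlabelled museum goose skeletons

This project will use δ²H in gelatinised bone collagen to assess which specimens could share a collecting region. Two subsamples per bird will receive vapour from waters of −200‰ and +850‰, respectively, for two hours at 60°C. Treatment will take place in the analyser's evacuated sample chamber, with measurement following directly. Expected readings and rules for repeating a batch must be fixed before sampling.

We will anticipate about 6% exchangeable hydrogen (roughly 5–10%), giving typical subsample differences of 60–65‰. We will not start from the widely quoted 17–25%, even discounted for mild treatment, because it derives largely from offline procedures in which moisture uptake may raise estimates.

Each bird's correction will use its measured fraction, f = subsample difference / (1050α), with the fractionation factor α set to 1. Fractions of 5–6% will not trigger repeats when standards pass. Since other laboratories' findings are mixed, we will verify this expectation on our initial specimens.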